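Long-kept laboratory stocks carry extras whose effects get assigned to the experiment. A control fly line may die young, probably because of a virus passed through feces, so that a normal mutant appears long-lived. Repeating the comparison only repeats the error, because the reference itself has gone unexamined.

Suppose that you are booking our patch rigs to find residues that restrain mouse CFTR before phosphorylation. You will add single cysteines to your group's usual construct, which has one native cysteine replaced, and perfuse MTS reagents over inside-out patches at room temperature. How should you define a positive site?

Here too, an inherited reference may carry something active. Your construct corresponds to the fly line, and its remaining cysteines to the suspected virus, so irrelevant sites could look important. Flies can be cleaned, but removing cysteines makes a new channel that needs its own validation.

Human C832A-CFTR can gain two- to threefold in current with MTSET, with or without PKA, and be strongly, irreversibly inhibited by 50 µM MTSES. Native cysteines are probably responsible. A persistent tripling there reveals nothing about an added cysteine.

Labs report mixed results, and for mouse CFTR this is only a suspicion. Spend your first session testing the parent with each reagent at 50 µM, on separate patches, followed by washout in ATP. Drop any reagent that strongly inhibits it, and count only sites that respond significantly more than the parent.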